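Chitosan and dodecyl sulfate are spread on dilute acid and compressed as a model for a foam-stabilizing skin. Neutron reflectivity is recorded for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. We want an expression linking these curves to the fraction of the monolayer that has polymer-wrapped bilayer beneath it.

A single fitted coverage could misdescribe all three films. Each curve c arises from layer scattering length densities ρ(c) = Σφᵢ(c)ρᵢ(c), with volume fractions φᵢ and exchange-corrected component values ρᵢ. Sharing φᵢ assumes that isotopes leave assembly unchanged, but submerged structures may vary, even when two contrasts agree.

Therefore share the monolayer parameters and extended-layer thicknesses, but simulate and fit bilayer and underlying polymer fractions per contrast, allowing zero. The effect is unestablished for chitosan, so separate them only if fits clearly improve. Deuterated bilayer nearly matches D2O, so zero there means none resolved.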